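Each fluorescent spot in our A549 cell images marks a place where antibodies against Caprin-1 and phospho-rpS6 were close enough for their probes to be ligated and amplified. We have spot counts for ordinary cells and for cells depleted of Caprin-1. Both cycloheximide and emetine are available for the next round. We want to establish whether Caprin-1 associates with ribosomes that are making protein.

A specific spot requires both partners to be together at the moment of fixation. Keeping a ribosome on mRNA therefore helps only if its partner stays too.

Write the mean count as D = B + cA, where A is the number of associated pairs, c is the chance of detecting one and B is background, estimated from depleted cells. Vehicle-treated cells give D₀ = B + cA₀. If c is unchanged, rearranging gives

A/A₀ = (D − B)/(D₀ − B).

Each step follows from this expression.

First, include vehicle alone, because it supplies the denominator. Fixation can capture the pairs without any inhibitor.

Second, choose a treatment likely to leave A equal to A₀. Irreversibility appears nowhere in that requirement. When pairing depends on active translation, emetine or a long, strong cycloheximide block can shrink A. Start instead with 15 minutes of 100 µg/ml cycloheximide at 37 °C, and fix without delay.

Third, test the assumption about detection. Blot parallel cultures for Caprin-1, phospho-rpS6 and total rpS6, since changing the available epitopes changes counts too.

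Fourth, test whether the cells remain in their original state by blotting phosphorylated and total eIF2α. Increased phosphorylation marks arrested initiation. A preservative must leave this marker at baseline and give A/A₀ near one. Otherwise, use less drug, less time or no drug.

Fifth, push A down deliberately. Treat separate cultures with puromycin or with 200 µg/ml cycloheximide for one hour. Ratios well below one are expected for a translation-dependent association.

Finally, check independently of spots. On sucrose gradients, look for Caprin-1 in polysome fractions after gentle cycloheximide and for its exit after puromycin.

The algebra is general, but the drug behavior is known from only one protein, and a causal role for eIF2α is unproven. Core ribosomal proteins or factors attracted to stalls may differ. A very short emetine pulse might pass the same tests.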